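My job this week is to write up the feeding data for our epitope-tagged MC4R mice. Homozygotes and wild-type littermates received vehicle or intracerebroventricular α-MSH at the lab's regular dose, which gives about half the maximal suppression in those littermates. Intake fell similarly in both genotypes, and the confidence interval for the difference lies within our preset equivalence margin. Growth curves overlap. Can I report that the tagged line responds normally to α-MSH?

Matching responses would tell me little if the injection had driven both groups to their ceiling. That is the risk with customary nanomole amounts, which let a weakened receptor catch up with a healthy one. In that situation I would have to retest near the bottom of the effective range.

Our dose, though, produces only about half the wild-type maximum, so there is no ceiling to hide behind. I can check this with response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose. Had the tag cost fivefold in potency, the tagged mice would reach about one sixth of maximum while their littermates reached one half. This assay was already positioned to reveal a meaningful shift.

The ordinary reading therefore holds. I will report baseline-normalized intake, the genotype-by-treatment interaction, and the confidence interval against our margin, with body weights as supporting evidence. I will state where the dose falls on the wild-type curve and conclude that the feeding response to α-MSH is normal within that margin. I see no reason to request another cohort.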